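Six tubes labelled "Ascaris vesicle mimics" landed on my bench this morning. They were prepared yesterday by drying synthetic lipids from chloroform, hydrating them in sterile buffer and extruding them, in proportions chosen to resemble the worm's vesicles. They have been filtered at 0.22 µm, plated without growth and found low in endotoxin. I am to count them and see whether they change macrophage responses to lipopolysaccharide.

The lipids are synthetic, which settles how much contamination control I need. Despite the label, nothing in these tubes has been near a pig intestine or a living worm.

Native Ascaris vesicles would be another matter. Their source cultures can harbour mycoplasma, which may slip through the same filter, pass the same two checks and then activate macrophages through TLR2. Preventing that takes ciprofloxacin during washing and culture, plus a dedicated assay of each daily collection. With freshly made liposomes there is no source culture to treat, and the checks already done are appropriate.

I will measure size and concentration by nanoparticle tracking, using the hydration buffer as my blank. Next I will make a dilution series and calculate the endotoxin each well receives from the stock value and the volume fraction added. The plate will include buffer alone, liposomes alone, lipopolysaccharide alone and the combinations. I will read TNF and viability together, and interpret any consistent difference from the matched controls as an effect of the liposome preparation.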